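A figure that covers unlike groups understates whatever is peculiar to one of them. Canada's FRAX calculator, for instance, treats one old fracture and several as the same answer. People with several are folded into a broader, safer category, and their chance of another break is underestimated.

Melon sprouts offer a chemical version. Early and late sprouts from one seed lot can react differently to salt, for reasons unknown. Extracting them together shrinks a change that occurs in only one batch.

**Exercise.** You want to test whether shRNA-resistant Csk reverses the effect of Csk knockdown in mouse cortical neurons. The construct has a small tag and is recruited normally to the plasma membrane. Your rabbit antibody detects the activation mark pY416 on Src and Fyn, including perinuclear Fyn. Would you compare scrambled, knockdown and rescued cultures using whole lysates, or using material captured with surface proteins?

**Solution.** A lysate unites molecules within the regulator's reach and molecules largely beyond it, and bystanders reduce any proportional change. Membrane kinase matches the patients with several fractures, or the responsive sprouts. Perinuclear kinase probably supplies the diluting remainder. All three lanes could look alike, leaving you with apparently nothing to rescue.

Use the captured material, since Csk knockdown can raise activation at the membrane while scarcely affecting lysate pY416. There is no established correction factor, as there is for fractures, so separate the material physically, as with sprouts.

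Biotinylate intact neurons with 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C, and quench. Extract in 1% Triton with phosphatase inhibitors and no SDS, allowing the unlabelled kinases to accompany surface proteins onto streptavidin beads. Divide pull-down pY416 by input pY416 for each culture. Successful rescue should return this ratio towards the scrambled value.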